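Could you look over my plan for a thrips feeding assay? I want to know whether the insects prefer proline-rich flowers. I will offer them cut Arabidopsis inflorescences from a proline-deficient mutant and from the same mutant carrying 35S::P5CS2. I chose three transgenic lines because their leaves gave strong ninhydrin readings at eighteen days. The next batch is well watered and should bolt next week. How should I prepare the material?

Your leaf readings may not hold in flowers. 35S-driven P5CS can fade at flowering, apparently through silencing, so you could offer the thrips two equally proline-poor meals and wrongly conclude that they have no preference. Dropping the faded lines might cost you all three.

1. When flowering begins, start watering with 100 mM NaCl (5.84 g per liter) twice a week, and continue until the last cutting. This can bring floral proline back to about the level of unstressed wild type.
2. Raise mutant, transgenic and wild-type plants both salted and unsalted.
3. Assay free proline in at least three inflorescence samples per group, using flowers formed during treatment.
4. Proceed only if salted transgenics clearly exceed salted mutants and approach unsalted wild type.
5. Offer salted transgenic flowers against salted mutant flowers. Salt induces native P5CS1 and could itself affect feeding, so both choices need the same treatment.

The regime rests on one laboratory's work and its mechanism is unknown, so finish the proline assays before bringing in the insects.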